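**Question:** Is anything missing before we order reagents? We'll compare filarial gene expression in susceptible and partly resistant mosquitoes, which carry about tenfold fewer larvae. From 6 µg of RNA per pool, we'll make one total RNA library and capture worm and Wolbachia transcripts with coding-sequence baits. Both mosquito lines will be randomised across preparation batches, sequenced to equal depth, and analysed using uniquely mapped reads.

**Best answer:** Most reviewers would raise batch effects, which your randomisation handles.

Notice instead that your groups differ in target abundance, and that both depend on a single enrichment. If that step leaves proportionally more debris when the target is rare, equal effort gives unequal information, and a technical gap looks biological.

For nematodes captured from total RNA, the countable share of mapped reads can be about 30%, sinking toward 20% at low burden, with a heavy load of multimapping rRNA. Worms in resistant mosquitoes could therefore seem to have shut down their weakly expressed genes. Your unique-read filter would hide the rRNA, and Wolbachia might look splendid at 90% coding throughout.

Coding-sequence capture may not stand in for poly(A) selection, and you have enough RNA for two libraries. Use a poly(A)-selected one for the worm, assuming 45-55% coding, and a total RNA one for Wolbachia.

This doesn't happen in everyone's hands and has no established cause, so test a resistant pool first. Map it against all three genomes, leaving multimappers in, and recalculate depth from the target-mapped and coding fractions. After the full run, subsample the reads to confirm that worm gene detection plateaus in both lines.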